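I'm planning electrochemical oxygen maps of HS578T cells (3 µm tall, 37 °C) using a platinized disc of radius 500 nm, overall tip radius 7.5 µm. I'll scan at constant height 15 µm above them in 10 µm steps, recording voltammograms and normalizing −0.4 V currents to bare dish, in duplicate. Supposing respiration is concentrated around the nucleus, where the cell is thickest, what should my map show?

At −0.4 V, the reduction current tracks local oxygen concentration, so a respiring region lowers it. The thick nuclear region could also lower it by obstructing diffusion, but that requires a gap of only a few electrode radii to become strong. Your gap is about 30 disc radii and twice the overall tip radius. Even a solid, broad 3 µm step would change the current by only roughly 0.2% relative to bare dish. A cell is a limited mound through which oxygen passes readily, so its effect will be several times smaller still, and shape should not determine the pattern.

Oxygen depletion spreads out over the 15 µm gap, and your 10 µm steps will give only a few pixels per cell. Expect modest contrast, roughly tenths of a percent for an isolated active cell and more over clusters.

Your map should show a broad, shallow dip in normalized current centred over each nuclear region, recovering towards 1 over bare dish and reflecting oxygen consumption by the cells.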